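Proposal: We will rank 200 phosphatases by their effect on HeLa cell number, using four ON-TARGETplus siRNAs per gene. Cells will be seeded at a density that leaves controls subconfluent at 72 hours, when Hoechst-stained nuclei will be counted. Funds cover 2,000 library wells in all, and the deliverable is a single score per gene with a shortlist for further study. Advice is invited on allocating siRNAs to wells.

Review: Overgrowth masking differences in count would be the standard objection, but your seeding density answers it. I would concentrate on the fact that four reagents feed into one reported value. Where every reagent carries its own systematic error, confidence comes chiefly from trying more reagents. Measurements spent repeating them, or distinguishing ones that will be merged anyway, may contribute little.

The natural allocation here, one siRNA per well in duplicate, would absorb 1,600 wells. Some sequences will reduce growth through unintended targets in both runs, putting innocent phosphatases on the shortlist when most of the money is gone.

For this cell line, product and readout, a pool of four can score genes at least as reproducibly as the four averaged. This is probably because each sequence's stray effects weaken at the lower dose. It is no promise of greater accuracy, and some groups find singles superior. Please include a pilot on about 40 genes, with both formats equally replicated and judged against the mean of another vendor's siRNAs.

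Barring a clear advantage for singles, specify 5 nM of each siRNA in one well and two independent replicates, for 400 wells. Take log2(count + 1), subtract the median of the plate's library wells, and divide by 1.4826 times their median absolute deviation. Rank on the average of the two values, and commit the remaining wells to new sequences against the shortlist.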